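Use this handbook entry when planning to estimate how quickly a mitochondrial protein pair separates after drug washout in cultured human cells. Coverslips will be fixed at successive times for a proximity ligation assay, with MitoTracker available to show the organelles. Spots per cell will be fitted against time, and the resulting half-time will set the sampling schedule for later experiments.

1. Seed two sets per time point and stain only one. Bench experience shows fewer spots in MitoTracker-loaded samples, and a loss that varied over time could distort the half-time. This separation is precautionary.
2. Process both sets together, with dye-free controls lacking one primary antibody, to keep handling comparable.
3. Show location in single stained planes, because projections create false overlap.
4. Count maximum projections of entire dye-free cells, because single planes miss spots. Apply one control-derived threshold and divide by nuclei.
5. Fit the half-time to those dye-free counts alone.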